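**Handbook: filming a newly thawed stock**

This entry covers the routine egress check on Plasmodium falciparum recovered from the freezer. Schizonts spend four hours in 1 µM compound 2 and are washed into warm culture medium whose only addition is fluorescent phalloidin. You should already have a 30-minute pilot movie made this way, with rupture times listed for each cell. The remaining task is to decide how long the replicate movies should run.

1. Confirm the pilot's medium, because E64 can roughly double the wait for vacuole rupture and poration and blur differences between lines. Ours contains none, so the pilot stands.
2. Choose a window covering the pilot's ruptures, since the replicates share its conditions.
3. Film within 4.5 minutes of washout, counting already ruptured and never ruptured cells so that neither extreme is lost.
4. Keep any future E64 work in a separate dish. Reports of its delay are mixed, so check against untreated cells.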